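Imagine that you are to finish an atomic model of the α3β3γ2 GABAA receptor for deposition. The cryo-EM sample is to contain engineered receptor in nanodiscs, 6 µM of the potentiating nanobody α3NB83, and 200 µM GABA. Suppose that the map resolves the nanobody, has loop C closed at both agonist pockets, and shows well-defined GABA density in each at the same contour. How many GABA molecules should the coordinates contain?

Begin with how the density arises. A map averages many aligned particles, so the signal from a ligand grows with the fraction of particles carrying it and weakens as its position varies. Roughly, ligand signal equals occupancy multiplied by the signal expected from a filled site with that degree of order.

It follows that weak signal is ambiguous, because either factor could be small. Strong, well-shaped signal requires both substantial occupancy and a consistent pose.

The ambiguous case arises when this receptor receives α3NB83 ahead of GABA. One pocket then looks closed while showing no agonist, and neither the concentration nor the position of loop C justifies building a ligand there. That is the reason for supplying GABA first when preparing this complex.

Here, however, both pockets have well-defined GABA density at a single contour. Each therefore supplies its own evidence of binding. Learning the order of mixing would not alter that conclusion, and no new sample or binding assay is called for. Build two GABA molecules, refine them normally, and deposit the model with both sites occupied.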